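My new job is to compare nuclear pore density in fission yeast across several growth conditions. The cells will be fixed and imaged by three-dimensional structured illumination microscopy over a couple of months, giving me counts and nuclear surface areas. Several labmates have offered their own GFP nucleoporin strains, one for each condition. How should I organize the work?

I should accept just one of those offers. Different tagged nucleoporins yield consistently different counts in this assay, so assigning one to each condition could make a strain difference look like a growth response.

I'll use that strain everywhere, steering clear of Alm1, which misses roughly half the pores, and Nup211, which might too. Replicates also vary, so each session needs its own culture in standard medium. With cell cycle stage matched and detection parameters locked, I'll convert counts to pores per area and divide by the mean for that session's standard culture. Those ratios are what I'll plot across replicates. It's a serviceable convention, without any demonstrated advantage over raw density.

Even one marker misses more pores as they get denser. I'll therefore save the unreconstructed images and check each change against total nuclear fluorescence per area. A falling count alone won't persuade me that pores have disappeared.

I'll request the Nup44-GFP strain for the whole series and reserve a second marker, with its own controls, for repeating any major finding.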